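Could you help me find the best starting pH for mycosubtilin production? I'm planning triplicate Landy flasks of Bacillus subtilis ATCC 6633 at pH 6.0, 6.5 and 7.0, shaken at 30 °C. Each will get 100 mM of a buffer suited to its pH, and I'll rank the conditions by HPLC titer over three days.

A quick ranking could blame acidity for a loss caused by the buffer. Choosing by pKa would put MES in your acidic flasks, and that reagent inhibits mycosubtilin production even at constant pH. From a start of 6.5, expect around a sixth of the titer you would get with MOPS.

Use 100 mM MOPS (20.9 g/L free acid) in every flask. Record pH at each sampling, especially in the 6.0 series, where MOPS buffers weakly. Starting at 6.5 gives more product than 7.0, so take MOPS at 6.5 as your default.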